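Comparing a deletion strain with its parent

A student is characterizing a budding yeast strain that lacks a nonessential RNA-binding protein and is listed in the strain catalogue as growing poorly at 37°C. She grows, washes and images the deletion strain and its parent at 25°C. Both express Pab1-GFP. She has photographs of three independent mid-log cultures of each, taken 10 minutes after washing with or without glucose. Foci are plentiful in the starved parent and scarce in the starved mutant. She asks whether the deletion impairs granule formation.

A shortage of granules can mislead when cells have been heated beforehand to inactivate a conditional protein. An hour at 37°C can weaken the response to glucose withdrawal by itself, which is why such experiments call for a brief or cooler shift. The student's cells, however, never left 25°C. The deletion removes the protein at every temperature, so there is nothing to inactivate, and the catalogue's growth note gives no reason to add a shift. A direct comparison with the parent is appropriate.

She should proceed as follows.

1. Code the image files so that the scorer knows neither strain nor treatment, and fix the definition of a focus before counting.
2. Score at least 100 cells for every strain, treatment and culture, recording the percentage with foci.
3. Calculate induction for each culture by subtracting the fed percentage from the starved percentage. This removes foci that were already present or were provoked by washing.
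4. Compare the three mutant values with the three parental values, for example with Welch's t-test, and report the difference with its confidence interval. The culture is the unit of replication, because cells from one flask share their history.
5. Check that the two strains have similar overall Pab1-GFP brightness and that the scored cells look intact, since a dim reporter or dead cells can distort counts.

If induction is consistently lower in the mutant, she can conclude that the deletion impairs granule formation at 10 minutes of glucose withdrawal. The strong parental response shows that the assay worked. Restoring the gene would confirm that the deletion is responsible, and a time course would distinguish delayed assembly from a lasting failure.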